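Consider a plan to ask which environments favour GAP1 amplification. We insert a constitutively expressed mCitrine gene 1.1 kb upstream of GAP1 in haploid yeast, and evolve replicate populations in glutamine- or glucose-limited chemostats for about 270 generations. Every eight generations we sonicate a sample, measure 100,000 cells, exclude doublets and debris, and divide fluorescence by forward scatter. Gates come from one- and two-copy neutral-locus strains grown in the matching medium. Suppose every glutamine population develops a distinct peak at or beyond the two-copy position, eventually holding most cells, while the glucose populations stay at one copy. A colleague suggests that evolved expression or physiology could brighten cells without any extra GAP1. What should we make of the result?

The colleague's mechanism is possible, because the cytometer measures protein rather than DNA. To explain this result, however, it would have to roughly double fluorescence per unit of forward scatter, in a discrete subpopulation, in every glutamine replicate and in no glucose replicate.

Physiology fits poorly. Dividing by scatter largely corrects for bigger cells, including diploids, while sonication and doublet exclusion remove clumps. Controls grown in matching medium account for the direct effect of each limitation, and the dilution rate holds average growth rate steady. Residual changes would more likely shift or broaden the existing peak modestly than create a separate one at two or more copies. A promoter mutation could produce a discrete bright lineage, but brighter mCitrine offers no benefit, so its repeated rise would require an improbable association with an adaptive change. Even increased GAP1 transcription is unlikely to double the output of a separate constitutive promoter.

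The reporter could also be amplified without GAP1. With only 1.1 kb between them, though, most amplicons will contain both, and selection favours those carrying the permease that imports the limiting nutrient.

The result should therefore be read as repeated selection for GAP1 amplification under glutamine limitation, with no detectable spread under glucose limitation. Amplifications may still arise in glucose without becoming common. Quantitative PCR or sequencing depth on a few sorted clones would establish exact copy numbers and boundaries, but the colleague's alternative is too unlikely to change the conclusion.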